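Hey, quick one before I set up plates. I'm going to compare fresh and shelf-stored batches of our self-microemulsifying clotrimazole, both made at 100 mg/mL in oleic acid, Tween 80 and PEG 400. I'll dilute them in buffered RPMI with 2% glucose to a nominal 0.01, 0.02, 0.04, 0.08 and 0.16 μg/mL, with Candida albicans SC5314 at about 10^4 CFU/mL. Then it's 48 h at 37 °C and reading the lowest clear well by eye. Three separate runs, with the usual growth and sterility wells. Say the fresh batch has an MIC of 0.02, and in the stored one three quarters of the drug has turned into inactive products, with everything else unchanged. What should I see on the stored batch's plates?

You should see an MIC of 0.08 μg/mL nominal, fourfold above the fresh batch. Expect growth at 0.01, 0.02 and 0.04, and clear wells at 0.08 and 0.16, with a turbid growth control and a clear sterility well.

With only a quarter of the drug left, your five wells really contain 0.0025, 0.005, 0.01, 0.02 and 0.04 μg/mL of active clotrimazole. The fresh batch tells you that 0.01 allows growth and 0.02 stops it, so the fourth well is the first to clear.

For the oleic acid, Tween and PEG to mask that loss, they would have to inhibit the yeast themselves. But going from 100 mg/mL to 0.16 μg/mL is a 625,000-fold dilution, which leaves roughly 0.00016% carrier in even your top well. That is far too little to affect Candida growth.

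An individual run can land one well either way, as is usual for MICs read by eye, but a two-well shift should be apparent across your three runs. Your range covers it, so go ahead and plate.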